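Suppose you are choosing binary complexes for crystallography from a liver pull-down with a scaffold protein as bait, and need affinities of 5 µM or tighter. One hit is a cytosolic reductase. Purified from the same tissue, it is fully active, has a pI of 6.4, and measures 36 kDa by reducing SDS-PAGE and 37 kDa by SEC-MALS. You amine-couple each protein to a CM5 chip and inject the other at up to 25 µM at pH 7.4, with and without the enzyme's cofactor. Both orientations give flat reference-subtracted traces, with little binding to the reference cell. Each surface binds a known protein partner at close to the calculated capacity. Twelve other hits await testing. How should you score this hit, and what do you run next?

At 25 µM analyte, a complex with a dissociation constant of 5 µM would occupy about 83 percent of the available sites. With a 36 kDa protein, that should be an obvious signal, and even rapid dissociation would leave a square response during injection. The reference cell binds little, so subtraction is unlikely to have hidden anything.

The question is whether the chip presents the proteins as they exist in solution. Amine coupling involves an acidic, low-salt step followed by prolonged washing, which can strip subunits from an oligomer and destroy a site spanning them. Here, though, 36 kDa on the gel and 37 kDa by light scattering indicate a monomer, so there is no assembly to lose. A pI of 6.4 should permit coupling under fairly mild conditions, and both surfaces bind known partners near capacity, which argues against general damage.

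Coupling could still mask a lysine-rich site that the control partner does not use. But each protein was also tested as the free, unmodified analyte, so masking would have to abolish binding independently in both orientations. That is possible, though unlikely when attachment is spread over many lysines.

Could the enzyme be in the wrong state? It comes from the same tissue and is fully active, which makes misfolding or a missing native modification a weak explanation. Adding the cofactor changed nothing. Very slow association is also a poor excuse at such a high concentration.

Nor does the pull-down contradict these traces. A scaffold can recover proteins through a third component, and densely loaded beads can retain an abundant liver enzyme through weak or nonspecific contacts. Neither would provide the tight binary complex needed here, and distinguishing between them would not change the selection.

I would score this hit as showing no detectable direct binding up to 25 µM under these conditions, and as failing the 5 µM criterion. I would run the next of the twelve hits through the same SPR procedure, keeping the known-partner controls, and spend no further assay on the reductase. I am quite confident in that decision, although it leaves an indirect association in liver open.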